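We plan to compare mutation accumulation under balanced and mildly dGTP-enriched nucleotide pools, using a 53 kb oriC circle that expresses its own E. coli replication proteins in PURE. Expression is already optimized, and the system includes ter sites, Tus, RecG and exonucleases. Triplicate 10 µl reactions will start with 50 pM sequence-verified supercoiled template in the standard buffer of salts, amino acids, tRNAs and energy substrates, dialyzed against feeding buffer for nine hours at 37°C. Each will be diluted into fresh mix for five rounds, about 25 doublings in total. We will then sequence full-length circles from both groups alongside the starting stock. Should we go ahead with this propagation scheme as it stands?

I start with 50 pM in 10 µl, about 300 million circles. Five doublings per round restore that number after a 32-fold dilution, so drift is negligible, and only a handful of original templates reach the end. Nucleotides cross the dialysis membrane, so the feeding buffer sets the pools, but supplying each arm's dNTPs on both sides is ordinary setup. With no mismatch repair, polymerase errors persist, although they will be rare enough to need error-corrected sequencing.

What else gets transferred? Linear fragments should be removed by the exonucleases, and Tus, ter and RecG limit over-replication. None of these removes a closed circle that has lost genes but kept oriC. The proteins are shared throughout the reaction, so that circle replicates at its neighbours' expense, and being shorter, it can finish sooner. Dilution passes it on with everything else.

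Would that matter within 25 doublings? Sequence verification cannot exclude rare deletions among 300 million molecules, and replication can generate more. I don't know their frequency or advantage here, but a small circle that doubled twice for each full-length doubling would gain about 30 million-fold, enough to take over from a few starting copies. A 50% advantage gives about 6,000-fold. As such circles spread, they consume replication proteins while encoding few, and full-length amplification falters. Optimized expression doesn't prevent that.

Sequencing only full-length circles would hide the problem. Their actual number of doublings could fall well below 25 and differ between the arms, so a difference in mutations per circle could be mistaken for an effect of dGTP. Droplets would link each genome to its own proteins, but would sacrifice the dialysis format and select against the mutations I want to count.

I wouldn't run the scheme unchanged, because takeover by deletion circles is a substantial risk to both propagation and the comparison. I'd size-purify intact 53 kb circles between rounds, and quantify that species before and after each round so that mutations are expressed per measured doubling.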